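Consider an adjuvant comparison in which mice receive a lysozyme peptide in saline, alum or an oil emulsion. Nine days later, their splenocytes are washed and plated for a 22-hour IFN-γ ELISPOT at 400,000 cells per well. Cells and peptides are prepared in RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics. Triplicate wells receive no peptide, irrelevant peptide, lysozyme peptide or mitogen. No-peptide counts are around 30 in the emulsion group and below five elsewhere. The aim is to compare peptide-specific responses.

Raised background in a single group can arise when a proprietary medium contains an ingredient, possibly a protein, to which that group has been primed. Here the cells were handled and cultured in base RPMI with no serum, albumin or proprietary supplement. There is no such additive to remove, so a second medium is unnecessary and ordinary background subtraction is appropriate.

First, inspect the well images. Exclude damaged membranes by the same rule in all groups, and count the remaining wells with one set of size and intensity thresholds. Confirm that each animal's cells had acceptable viability and responded to mitogen, because a failed preparation can resemble a weak vaccine response.

Second, average the triplicates for each condition within each mouse. Check that irrelevant-peptide counts lie close to no-peptide counts. A clear excess would raise a question about specificity or the peptide preparation.

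Third, subtract each animal's own no-peptide mean from its lysozyme-peptide mean. A background pooled across the plate would remove too little from the emulsion group and too much from the others.

Fourth, multiply the difference by 2.5 to express it per million splenocytes. For illustration, means of 190 with peptide and 30 without would give 160 specific spots per well, or 400 per million.

Fifth, plot one value per mouse and compare the adjuvants, using analysis of variance if its assumptions are reasonable or a rank-based test otherwise. The mouse is the experimental unit, and replicate wells do not add to the sample size. Give the group differences with their uncertainty.

Finally, report the medium and the no-peptide counts alongside the net responses. The emulsion group has more cells releasing IFN-γ without added peptide. This is compatible with continuing stimulation in the animal, although the assay alone does not prove it, and the adjuvant comparison can proceed as planned.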